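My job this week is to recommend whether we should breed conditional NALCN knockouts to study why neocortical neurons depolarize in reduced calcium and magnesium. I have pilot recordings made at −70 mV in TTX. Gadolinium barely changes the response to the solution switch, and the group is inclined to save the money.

I cannot reject the mice on this evidence. Gadolinium may also be blocking an outward current recruited by low divalents, which would hide NALCN at rest. I will request steps from −100 to −50 mV and subtract the divalent response with gadolinium from that without. Contamination appears smallest at −100 mV, so I will multiply that difference by 0.7, the driving force ratio, to estimate the resting gain. Even this rough figure sets no upper limit. It assumes constant conductance, and if hyperpolarization reduces NALCN conductance, as it can in cell lines, I will still be underestimating.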